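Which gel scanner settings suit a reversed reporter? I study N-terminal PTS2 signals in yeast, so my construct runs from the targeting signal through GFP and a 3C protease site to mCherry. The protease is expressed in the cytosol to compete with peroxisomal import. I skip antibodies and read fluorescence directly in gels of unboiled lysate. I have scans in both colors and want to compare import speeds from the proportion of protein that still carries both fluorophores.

Move to a confocal and locate mCherry, the fluorophore that cleavage separates from your signal. PTS2 import also admits folded complexes, so 3C could plausibly follow its substrate inside. Gels would count any cutting there as failed import, whereas released mCherry stays put.

Find peroxisomes by GFP. After removing background, take B as their mean mCherry brightness over the cytosolic mean. Compare imported fractions, f = Bv/(Bv + 1 − v), at equal protease levels, with peroxisomal volume share v near 0.0085 in glucose. Higher means faster. Confirm that mCherry is punctate without protease.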